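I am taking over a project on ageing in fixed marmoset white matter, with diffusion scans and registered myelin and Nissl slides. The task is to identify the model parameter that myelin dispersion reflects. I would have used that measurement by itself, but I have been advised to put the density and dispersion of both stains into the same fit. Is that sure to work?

Without the extra terms, my slopes would absorb whatever accompanies myelin dispersion. In fixed macaque anterior white matter with some lesioning, at b = 7 and 10 ms/μm², the outcome is a near-certain call for extra-axonal signal rising as intra-axonal signal falls.

So does the advice work? For that material, yes: it recovers fibre dispersion, whichever of the measured features is to blame. Ageing marmosets are an extension, and no fit adjusts for things the stains miss or measure badly, so I need my own comparison.

I will regress each shell's spherical mean and anisotropy on the four metrics jointly, and match the slopes for myelin dispersion, never Nissl dispersion, to the model. I will also view them next to the winning prediction, because coming first does not mean fitting well. A poor fit stays unexplained.

Then I will rerun those voxels with myelin dispersion alone. If nothing changes, I will hold the result provisionally and put any residual mean shift down to something other than dispersion. If the winner changes, or the slopes move more than their uncertainty, I will go with the joint result as long as its pattern matches.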